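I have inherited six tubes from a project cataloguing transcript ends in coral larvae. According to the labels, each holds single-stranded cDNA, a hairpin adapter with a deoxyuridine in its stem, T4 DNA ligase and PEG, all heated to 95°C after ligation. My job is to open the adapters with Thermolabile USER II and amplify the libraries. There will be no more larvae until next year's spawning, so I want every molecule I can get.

I am tempted to add enzyme straight in, since it cuts free adapter in ligation buffer. But these are finished, heated ligations, where only about a tenth of the product would open. A column costs about a tenth and lets most of the remainder open, so scarcity argues for cleanup.

I will column-purify first, elute in 16 µL water, add 2 µL each of 10× CutSmart and USER II (1 U/µL), and allow 15 minutes at 37°C before repurifying. Trace recovery is uncertain, so I will rehearse with a product-sized oligo.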